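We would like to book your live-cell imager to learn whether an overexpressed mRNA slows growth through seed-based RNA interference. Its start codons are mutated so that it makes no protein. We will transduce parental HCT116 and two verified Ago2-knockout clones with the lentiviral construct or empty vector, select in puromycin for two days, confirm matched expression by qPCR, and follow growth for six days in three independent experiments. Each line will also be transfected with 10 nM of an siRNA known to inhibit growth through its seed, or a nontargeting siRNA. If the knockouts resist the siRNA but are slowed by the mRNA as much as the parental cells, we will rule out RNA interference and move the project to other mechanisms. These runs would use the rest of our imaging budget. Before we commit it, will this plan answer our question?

Since you would abandon a mechanism on a negative result, the knockouts need to be incapable of that mechanism. Much of the design is reassuring. Two verified clones make a clonal quirk unlikely, empty vector accounts for transduction and puromycin, and matched expression removes an obvious dose difference. Comparing each line with its own control also handles any slower baseline growth in the knockouts.

The difficulty is that Ago2 is special for slicing extensively paired targets, and seed-based repression does not require slicing. Ago1, Ago3 and Ago4 can also hold guides and recruit the TNRC6 proteins that silence targets. Your knockouts retain those genes, and with Ago2 gone, the other Argonautes may take up more of the available small RNA.

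Does resistance to the siRNA close that gap? It helps, because it shows that the remaining Argonautes cannot sustain the effect of one transfected duplex. But that duplex arrives once and is diluted as the cells divide, whereas your mRNA would supply fragments continuously, with different sequences and perhaps a different loading route. The siRNA could fall below its effective dose in the knockouts while those fragments still load Ago1 and Ago3 well enough to slow growth fully, though results differ between labs on whether Ago2 loss spares expressed RNAs while disabling transfected ones. You would see exactly your proposed result and leave RNA interference behind while it was still operating.

Equal slowing would make me lean toward another mechanism, since losing a major Argonaute might be expected to give at least partial relief. Still, the firm conclusion would be only that Ago2 is dispensable, and you would have no imaging money left to go further.

I would hold the booking until you can replace one Ago2 clone with a verified line lacking Ago1, Ago2 and Ago3, which keeps the number of wells unchanged. Ago4 is usually scarce, but confirm with a seed-match reporter for an endogenous microRNA that repression is lost, which needs no time on our imager. If the mRNA slows those cells just as much, you will have good grounds to move the project on.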